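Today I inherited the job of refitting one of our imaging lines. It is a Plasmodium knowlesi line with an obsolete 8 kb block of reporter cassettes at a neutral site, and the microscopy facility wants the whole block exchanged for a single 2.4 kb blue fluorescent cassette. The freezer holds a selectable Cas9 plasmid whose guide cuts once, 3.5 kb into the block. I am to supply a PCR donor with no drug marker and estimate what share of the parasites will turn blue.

My homology has to lie outside the block, 3.5 kb from the cut on one side and 4.5 kb on the other. My instinct is to make new guides for both ends, but this parasite tolerates such gaps fairly well. Having no canonical end joining, it usually dies if donor repair fails, so even infrequent repair can probably account for many survivors.

The choice that matters most is arm length. With 400 bp I might get only a small minority of blue parasites, whereas 800 bp should give something like half. I will use the stored guide with 800 bp arms. That makes a 4 kb donor, small enough to assemble by adding each arm in turn with nested primers.

I will set aside two to three weeks for regrowth and only then score the blue fraction, p, because free donor can glow early on. That count also tests my forecast, which is thinly supported and may not hold at this site. I need at least ln(0.05)/ln(1 − p) clones for 95% odds of success, so ten should be ample. Keepers must have both junctions and lack the old block.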